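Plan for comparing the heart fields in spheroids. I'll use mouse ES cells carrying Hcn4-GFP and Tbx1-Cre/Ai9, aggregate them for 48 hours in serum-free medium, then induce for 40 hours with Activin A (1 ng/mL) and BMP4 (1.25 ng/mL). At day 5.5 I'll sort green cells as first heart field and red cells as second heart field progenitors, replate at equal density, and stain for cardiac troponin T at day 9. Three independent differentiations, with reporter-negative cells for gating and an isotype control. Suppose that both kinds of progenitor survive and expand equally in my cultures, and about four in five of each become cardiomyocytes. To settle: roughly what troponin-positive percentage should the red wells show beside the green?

A red cell in these spheroids has expressed Tbx1, or descends from one that did, so the label records history rather than fate. Pharyngeal mesoderm expressing Tbx1 also supplies head muscle, which raises the possibility that some sorted cells are skeletal precursors. To pull the red wells from 80% to 60%, troponin-negative contaminants would have to make up a quarter of the culture beyond the non-myocytes already allowed for. That is unlikely here. The cell has spent 40 hours in cardiogenic Activin A and BMP4, whereas efficient skeletal myogenesis generally needs different cues and more time. Immature skeletal muscle can express cardiac troponin T, but little should have formed by day 9, and the stipulated four-in-five cardiac fate leaves limited room for it.

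At day 5.5, the cell loses its neighbours, waits in suspension, passes through the sorter and must reattach. This could kill it or pause its differentiation, but green cells make the same journey, and equal survival and expansion remove the main ways in which one population could be selectively depleted or diluted.

Once attached, a second heart field cell tends to differentiate later than a first heart field cell, so it could be destined for cardiac muscle yet unstained at fixation. A large gap would require many cells to remain undifferentiated for the full three and a half days. Mouse cardiac progenitors usually turn on troponin within a few days, so the lag is more likely to appear as dimmer staining or less organized sarcomeres than as a major loss of positive cells.

The red wells should therefore show roughly 80% troponin-positive cells, about the same as the green wells, with any timing effect putting them slightly lower. Troponin is best read in a far-red channel, clear of GFP and the persistent tdTomato.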